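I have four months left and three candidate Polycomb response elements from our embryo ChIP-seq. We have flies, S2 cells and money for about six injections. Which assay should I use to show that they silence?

I would use a mini-white reporter in flies and test for pairing-sensitive silencing and Polycomb dependence. It fits into four months if you clone now.

1. Clone 1 to 2 kb around each peak beside mini-white in an attB vector. Choose one landing site already shown to support PRE silencing, since position matters greatly.
2. Inject the three candidates, a known PRE such as bxd or Fab-7, and a neutral fragment of similar length. Keep the sixth injection for a failure. Allow three weeks for cloning and about eight more to reach homozygotes.
3. Compare heterozygotes and homozygotes of the same age and sex, raised at 25°C, using photographs and pigment absorbance at 480 nm. Variegation or less pigment than the neutral control indicates silencing, and homozygotes paler than heterozygotes show pairing sensitivity. Darker homozygotes do not exclude it, because at some sites two copies of mini-white alone give far more than twice the pigment. Divide each line's heterozygote to homozygote ratio by the neutral control's, and look for values clearly above one.
4. Cross to Pc or ph mutants and look for darker eyes than in control flies. Order those stocks now and start as soon as you have transformants, since this is what ties the silencing to Polycomb.

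S2 luciferase assays with Polycomb RNAi are a reasonable fallback and can run while you wait, but transient plasmids reproduce Polycomb repression inconsistently, so I would not drop a candidate on that basis. A negative in flies likewise applies only to that landing site.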